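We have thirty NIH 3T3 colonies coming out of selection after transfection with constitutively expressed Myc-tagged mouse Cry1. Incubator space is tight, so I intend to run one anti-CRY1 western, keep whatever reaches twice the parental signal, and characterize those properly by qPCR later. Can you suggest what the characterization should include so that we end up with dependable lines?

Remove the twofold cutoff first, because later qPCR cannot rescue a good colony you have already thrown away. CRY1 turns down its endogenous gene and its stabilizing PER partners. An effective clone can therefore show less total protein than untransfected cells while its transcript is far higher.

Save space by discarding only colonies without full-length Myc-tagged protein, and count weak bands as positive. On an equally loaded CRY1 western, measure the tagged and native bands separately and together, purely as supporting information.

Next, assay Dbp in every positive colony beside parental and, ideally, empty-vector cells grown the same way. Use 2^(−ΔΔCt) with a reference outside glycolysis. Keep independent clones whose Dbp reproducibly falls by more than control replicates vary, favoring those with reduced PER1, PER2 and native CRY1 and raised BMAL1.

Nobody has established how often or how far total protein drops, so low signal is no requirement either. If you encounter it, check total Cry1 mRNA for silencing and consider whether Myc hides the epitope your CRY1 antibody recognizes.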